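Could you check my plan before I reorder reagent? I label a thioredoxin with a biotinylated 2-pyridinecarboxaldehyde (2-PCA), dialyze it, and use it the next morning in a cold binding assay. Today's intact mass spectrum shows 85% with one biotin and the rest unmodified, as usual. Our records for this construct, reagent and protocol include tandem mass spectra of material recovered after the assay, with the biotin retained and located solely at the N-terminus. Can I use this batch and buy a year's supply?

Use the batch and place the order. A single added label is ambiguous when the protein–reagent pair is untested or extra labels survive dialysis, because even 2-PCAs can attach persistently elsewhere, and the intended label can fall off. Those cases call for screening several reagents on each protein. Your tandem spectra, however, already establish both site and survival for this exact pair, with the real payload, at the time of use. Today's spectrum matches your usual result, so report 85% N-terminal labeling and carry on.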